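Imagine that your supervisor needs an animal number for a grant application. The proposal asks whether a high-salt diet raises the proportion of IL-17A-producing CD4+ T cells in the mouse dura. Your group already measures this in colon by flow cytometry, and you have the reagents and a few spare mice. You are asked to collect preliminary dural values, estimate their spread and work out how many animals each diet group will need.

A rushed estimate could mistake preparation noise for variation between mice, and ask for more animals than you need. The colon protocol has you digest and then stimulate. In dura, that reportedly leaves substantially fewer cells alive, which makes percentages noisier and could shift them if death is selective. So collect your preliminary values by stimulating each dura intact and digesting it afterwards.

First, peel it off the skullcap in one piece in ice-cold PBS. Second, immerse it in RPMI with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A at the supplier's recommended strength. Leave it for four hours at 37°C in 5% CO₂.

Third, move it into 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I for thirty minutes at 37°C. Two reasonable but untested precautions are to include brefeldin A here and to spin down the stimulation medium, returning any stray cells to the sample.

Fourth, vortex, pipette hard, filter at 70 µm and wash twice in cold PBS. Fifth, stain for viability and surface markers in a V-bottom plate, then fix, permeabilize and stain the cytokine.

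Only one laboratory's unquantified experience supports the survival advantage, so run a few matched duras each way with identical reagents. Record viability, signal above an intact dura given just brefeldin A, and absolute live CD4+ counts, because a dye cannot mark cells that have disintegrated.

Now you can do the arithmetic. Counting error for a fraction p among n cells is √(p(1−p)/n). At 10% positive, that is three points with 100 cells and one with 900. This feeds into your standard deviation between mice, s. To detect a difference d with 80% power at two-sided 5% significance, budget roughly 16s²/d² mice per group, allowing extra because small pilots estimate s poorly.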